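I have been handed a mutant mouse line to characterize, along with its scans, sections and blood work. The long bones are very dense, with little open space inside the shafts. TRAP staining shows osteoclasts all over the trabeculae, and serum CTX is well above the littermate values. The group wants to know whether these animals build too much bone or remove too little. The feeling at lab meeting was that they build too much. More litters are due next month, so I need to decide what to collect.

Serum CTX comes from collagen breakdown summed over the whole skeleton. An enlarged bone surface can carry so many osteoclasts that the total may reach two or three times normal while each cell barely works. That explanation is likely but unproven. Either way, I need to measure resorption directly.

Could I divide by TRAcP 5b? A trafficking defect that stops resorption can also reduce TRAP secretion, so that ratio can only be supporting evidence.

Here is what I will do.

1. I will check the marrow on microCT. If bone fills it, I will use spleens from both mutants and littermates, about six each. Severe mutants may die by three to four weeks, so I must harvest early.
2. I will seed one million splenocytes per well in mineral-coated 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL, feeding every other day for seven days. Coatings only test mineral dissolution, so I also need longer cultures on bone slices, with medium CTX for collagen digestion.
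3. I will count multinucleated TRAP-positive cells in parallel wells, strip the assay wells with 10% bleach, and measure resorbed area.
4. I will divide resorption by osteoclast count for each mouse, then calculate the mutant/wild-type ratio and its confidence interval. I must fix the margin beforehand from wild-type variability.

If osteoclasts form and the interval lies below the margin, resorption is defective, whatever the serum says. An interval above it on bone means intrinsically functional cells, though the animal's environment could still hinder them. I would blame formation only with positive evidence, such as calcein labeling. An interval spanning the margin means more mice, and poor osteoclast formation means a differentiation problem.

Rudimentary ruffled borders would corroborate a defect. If I see thick osteoid or cupped metaphyses, I will check calcium, parathyroid hormone and gastric pH for superimposed rickets.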